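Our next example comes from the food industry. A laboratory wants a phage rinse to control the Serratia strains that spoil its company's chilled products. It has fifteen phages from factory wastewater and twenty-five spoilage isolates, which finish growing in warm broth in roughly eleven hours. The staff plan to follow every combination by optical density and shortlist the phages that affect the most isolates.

Would you end the comparison at eleven hours? Convention says yes, but then you are holding a race, and the company asked about coverage. A phage that starts clearing cultures at hour thirteen would get the same mark as one that does nothing.

Have the staff measure the area under each curve from infection through hour 24, then divide by the corresponding area for the untreated isolate. A result below 0.8 counts toward coverage, provided untreated replicates agree well enough to make that meaningful. They can still describe how quickly each phage works by noting when its cumulative ratio first slips beneath 0.8. The rinse should combine phages that cover different isolates, even if some take their time.

I should say that the evidence for such delayed clearing is narrow and comes from related Pseudomonas jumbo phages. To learn whether it occurs in Serratia, score the plates at both endpoints and examine the curves wherever the answers disagree. If treated cultures are still dropping against their controls when the day ends, test a longer incubation.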